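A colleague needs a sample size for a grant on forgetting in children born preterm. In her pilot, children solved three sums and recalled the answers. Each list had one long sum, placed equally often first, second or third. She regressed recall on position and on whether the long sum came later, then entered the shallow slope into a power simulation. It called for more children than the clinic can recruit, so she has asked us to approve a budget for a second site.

Re-estimate the slope before budgeting. Every answer followed by the long sum came from a short sum, whereas the comparison answers include those from the long sum itself. Children tend to remember multi-step answers less well, so this comparison can cancel real forgetting. The shortfall is roughly that cost times the difference in the share of long-sum answers. Here that means the whole cost at position one and half at position two.

Score against each child's stated answers, then tabulate by position, own length and later length. Only one matched delay contrast survives: the second answer in long-short-short versus short-short-long lists.

Fit logit(P correct) = child intercept + categorical position + b × own sum long + d × later long sum, adding session if repeated. If removing b pushes d toward zero or above, suspect masking.

Even the matched contrast changes the preceding sum, so treat d as provisional. Run a small further pilot with each length assigned independently and the number of long sums varying. Simulate power for that design across the plausible range of adjusted slopes, and then decide about the second site.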